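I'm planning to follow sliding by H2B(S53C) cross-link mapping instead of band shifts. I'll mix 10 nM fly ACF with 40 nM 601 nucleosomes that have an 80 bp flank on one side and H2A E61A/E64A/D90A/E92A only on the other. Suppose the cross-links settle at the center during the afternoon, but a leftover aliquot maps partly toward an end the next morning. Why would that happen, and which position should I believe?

Each map records where octamers are at that moment, and with scarce enzyme an intermediate can last long enough to look final. On this substrate, ACF can center early and continue toward an end overnight or over days. The reaction is slow and unfinished. That accounts for the late appearance, though your maps won't establish the molecular reason for leaving the center. The timing is known only roughly, from one ACF preparation.

Aging could also alter your sample, so repeat with no-ATP and wild-type controls kept for the full duration. Drift without ATP, or wild-type particles that decenter or disassemble, means stability needs fixing first.

Map a normal time course at 100 nM ACF, 40 nM nucleosomes and 2 mM ATP to see both phases. Also map your 10 nM reaction after about 17 hours at room temperature. Add about 90 hours if they conflict, the maps keep changing or you lack the extra enzyme, but don't presume completion.

If onward movement requires both ATP and the asymmetric substrate, conclude that the afternoon position is an intermediate.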